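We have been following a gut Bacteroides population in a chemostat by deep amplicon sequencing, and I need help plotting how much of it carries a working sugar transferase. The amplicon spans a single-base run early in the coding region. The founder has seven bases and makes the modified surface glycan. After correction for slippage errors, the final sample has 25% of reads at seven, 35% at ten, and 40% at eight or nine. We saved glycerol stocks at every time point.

A quick plot of in-frame reads would show 60% active, when the share with a working enzyme could be only 25%. The ten-base allele inserts an amino acid, which can abolish activity despite preserving the frame. Support for this comes from a single enzyme, so yours could go either way.

Plot three categories. Seven is predicted ON if the remaining gene matches the founder, eight and nine are OFF, and ten is unresolved. At each time point, shade a band from A/N to (A + U)/N, where A counts ON reads, U unresolved reads and N all reads. Your final band spans 25% to 60%.

Deeper sequencing will not close that gap. Recover several ten-base clones, as independent as your stocks allow, and assay the modification beside the founder and a frameshifted clone. Verify run length and the presence of the acceptor glycan in the assayed cultures. Move ten to ON if the product consistently appears, or OFF if it is consistently undetectable. Should clones disagree, check their other pathway genes.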